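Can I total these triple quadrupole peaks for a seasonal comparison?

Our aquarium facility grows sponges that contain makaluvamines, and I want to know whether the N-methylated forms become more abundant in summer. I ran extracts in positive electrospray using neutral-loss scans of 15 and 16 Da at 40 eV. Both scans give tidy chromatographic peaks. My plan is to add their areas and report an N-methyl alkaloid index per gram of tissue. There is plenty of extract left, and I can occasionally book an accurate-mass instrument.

Best answer: That total could include compounds with no methyl group at all. The pyrroloiminoquinone skeleton itself can release •CH₃ and CH₄, probably by rearrangement, so your index could rise without any change in methylation.

Treat the peaks as candidates and identify them first.

1. Obtain calibrated precursor formulas and full product-ion spectra from a pooled extract.
2. Group them by class. Unbranched makaluvamines tend to lose HCN and CH₃NO, while similarly small damirones lose CO.
3. Within each class, require the precursor and core fragments to sit one CH₂ above the unmethylated parent. On your quadrupole, the makaluvamine core moves from 188 to 202. Watch for other sources of carbon, including O-methyl and S-methyl groups. Unmethylated makaluvamine D gives 201 by keeping a side-chain carbon.
4. Include only peaks that pass, or that match an N-methyl reference spectrum, and call them putative. Monitor those at their retention times.

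The supporting evidence is limited to one QToF, with no established intensity cutoff. Inject makaluvamines I and A yourself, and make sure your criteria reject I and accept A.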